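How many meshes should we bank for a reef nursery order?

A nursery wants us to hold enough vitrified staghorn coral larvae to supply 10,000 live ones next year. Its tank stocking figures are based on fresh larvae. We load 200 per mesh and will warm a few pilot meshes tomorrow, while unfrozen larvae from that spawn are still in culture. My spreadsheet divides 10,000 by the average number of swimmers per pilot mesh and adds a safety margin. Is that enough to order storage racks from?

First find out whether a thawed swimmer is equivalent to the fresh larva the nursery expects. Vitrification and warming can apparently crack larvae into pieces that look and swim normally. If that happens, your spreadsheet could promise 10,000 larvae while you bank only a half or a third of that much swimming tissue.

1. Use each pilot mesh's count from before cooling as N. Keep age-matched untreated larvae, and run some through the cryoprotectant alone to reveal shrinkage from the solution.

2. From video taken 24 hours after warming, obtain S, the number of directional swimmers with normal form. Reject misshapen, spinning, and stationary bodies.

3. Sample about 100 swimmers at random from each group. Image them individually against a micrometer scale, in shallow wells with 1 µl of seawater or less and a flattened meniscus.

4. Convert fitted ellipses to volumes using V = (4/3)πb²c, taking b as half the longer diameter and c as half the shorter.

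5. Inspect the histograms and medians, even if S is below N, since losses can disguise splitting. Record 100 × S/N with the thawed-to-untreated median volume ratio.

6. If the distributions agree, use your spreadsheet as it stands. If thawed swimmers are much smaller, the percentage is only swimmer yield, an upper bound on whole-larva survival. Estimate whole-larva equivalents per mesh as E = S × (mean swimmer volume/mean untreated volume), and provisionally budget 10,000/E meshes before adding your margin.

That last step can outweigh an ordinary safety margin. Swimmers of half the normal volume would double the number of meshes.

The volume adjustment is reasonable but unvalidated, and the evidence for fragmentation is still narrow. It may also undervalue small swimmers, since unfrozen larvae from split embryos can settle and grow. Run a settlement test on your thawed and fresh larvae, and calculate settlers per larva originally loaded before you commit to a delivery figure.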